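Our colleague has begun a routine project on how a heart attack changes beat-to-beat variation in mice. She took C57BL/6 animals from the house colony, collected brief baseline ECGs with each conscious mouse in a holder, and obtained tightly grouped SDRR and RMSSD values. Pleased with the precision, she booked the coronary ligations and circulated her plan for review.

Variability can only fall as far as its starting level allows, and in restrained C57BL/6 mice it is already near the floor. Ligation will probably change little, however precise her measurements. F1 offspring of C57BL/6 and 129/Sv parents have triple or quadruple the baseline, and infarction removes around 60–80% of it. She should postpone surgery and compare both backgrounds for ten minutes each, using her intended holder and acclimatisation, as experience elsewhere is mixed. If the hybrids are several times more variable, she should switch to them and budget for losing half of those ligated.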